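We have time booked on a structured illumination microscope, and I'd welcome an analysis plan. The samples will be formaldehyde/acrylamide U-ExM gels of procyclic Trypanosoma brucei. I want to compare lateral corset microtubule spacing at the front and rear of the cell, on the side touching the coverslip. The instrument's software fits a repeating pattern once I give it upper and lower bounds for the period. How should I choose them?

The usual choice is a tight bracket around EM spacing times gel factor, but that can exclude the true period. This corset spacing runs about a quarter wider than predicted, although cell length and axoneme diameter track the gel. Changing microscopes leaves the specimen's spacing unchanged.

Average-project about ten flat patches covering both ends of the cell. Examine their full Fourier spectra and convert the strongest periodic band to a spacing, using 1/frequency. Set your bounds around the periods you find, then report front and rear values in expanded nanometres with the gel factor.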